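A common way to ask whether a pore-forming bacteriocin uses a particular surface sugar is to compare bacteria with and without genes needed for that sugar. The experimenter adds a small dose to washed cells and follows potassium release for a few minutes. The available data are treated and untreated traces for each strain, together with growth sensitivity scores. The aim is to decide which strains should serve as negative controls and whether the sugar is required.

Surface receptors can vastly outnumber the bacteriocin molecules added. Spare capacity equals sites per cell multiplied by the fraction remaining and divided by dose per cell. A million sites, a hypothetical 1% remainder and 100 molecules leave a hundredfold excess. A leaky precursor-supply deletion can therefore respond almost normally, whereas deleting the transferase prevents sugar attachment. Growth reflects hours of damage and recovery, so it can misrank strains either way. Choose a transferase deletion, and require its treated efflux to match its untreated efflux at your dose and duration. Measure any suspected remainder directly.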